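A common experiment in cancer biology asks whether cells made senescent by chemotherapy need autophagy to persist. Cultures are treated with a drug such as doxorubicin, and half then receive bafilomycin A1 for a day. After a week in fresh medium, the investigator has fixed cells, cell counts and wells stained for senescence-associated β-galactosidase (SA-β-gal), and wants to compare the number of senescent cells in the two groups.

SA-β-gal is a lysosomal enzyme, and its staining can remain almost absent a week after bafilomycin washout in cells that otherwise look senescent. Any definition requiring it can therefore show false clearance. Instead, score cells that are enlarged, p21-positive and EdU-negative after 24 hours of labeling, taking thresholds from untreated cultures. Also measure the fraction with DNA content above 4C, and multiply each fraction by the cell count. The evidence comes mainly from one cell line, so check that your imaging score broadly matches SA-β-gal after chemotherapy alone.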